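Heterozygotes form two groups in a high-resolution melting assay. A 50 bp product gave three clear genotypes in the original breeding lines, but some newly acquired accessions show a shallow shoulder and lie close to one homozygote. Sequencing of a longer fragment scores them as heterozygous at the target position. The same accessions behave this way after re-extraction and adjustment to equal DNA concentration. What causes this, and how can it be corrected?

The likeliest cause is a second variant under one primer in the new accessions. The mismatched allele amplifies poorly, so the product is mostly the other allele, little heteroduplex forms, and the curve slides towards that homozygote. The longer fragment uses different primer sites and therefore shows both alleles.

The possibilities, in order, are:

1. A primer-site SNP or small indel is biasing amplification. Move the whole primer onto sequence conserved across the accessions. If there is no room, use a degenerate base at a SNP, or an equal mix of primers matching both haplotypes, keeping the variant away from the 3′ end.

2. An additional variant lies between the primers and changes the melt shape. There is little room for this in 50 bp, and it often makes heterozygotes more conspicuous. Reposition the primers to exclude it, or score that haplotype with its own control.

3. The allele ratio is unequal because of a duplication, a co-amplified paralogue or higher ploidy. Use locus-specific primers for a paralogue, and dosage controls for true copy number differences.

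The quickest check is to reopen the sequences you already have and compare both primer sites and the intervening bases between the two heterozygote groups. Read right out to the 5′ ends, since a mismatch there, though often tolerated, can weaken annealing enough to put one allele behind in the first cycles. A double peak under a primer only in the odd group, with balanced peaks at the target, all but settles it. Clean flanks with consistently unequal target peaks point towards dosage, which digital PCR can test.

At the bench, run a few of each group on an annealing gradient extending about 6 °C below your usual setting. A shoulder that grows at lower temperatures supports primer mismatch, although redesign is the more dependable fix. Validate new primers on sequenced samples and a 1:1 mix of the two homozygotes. Both heterozygote groups should now give the same shape. If the flanks are too variable, use an unlabelled, 3′-blocked probe over the target within a longer, asymmetrically amplified product.

Afterwards, retype the apparent homozygotes among the new accessions, because stronger dropout could have hidden some heterozygotes completely.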